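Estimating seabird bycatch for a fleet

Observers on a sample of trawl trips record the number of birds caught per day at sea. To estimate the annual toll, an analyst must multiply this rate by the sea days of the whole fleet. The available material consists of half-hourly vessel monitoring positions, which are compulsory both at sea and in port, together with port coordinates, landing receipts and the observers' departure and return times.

The estimate depends on finding port calls that the positions do not show. Even under compulsory reporting, something like one trip in eight can lack an in-port record at one end. Cutting at port polygons then merges trips and counts dock time as sea time, inflating the toll. Flagging gaps leaves those days unresolved, so reconstruct them.

1. Remove positions implying impossible speeds, such as over 14 knots. Tabulate gaps by location. If those near ports are negligible, polygons suffice.

2. Give every port and floating processor a zone. Use a radius of 10 nautical miles, shrinking it where vessels fish or pass by. Mark crossings as provisional boundaries.

3. Test each gap for a hidden call, which is the decisive step. Calculate spare time = gap − (d1 + d2)/v, where d1 and d2 are distances to port before and after the gap and v is transit speed. Split if the vessel disappears inbound and reappears outbound with time to stop. Near exposed ports, also use speed to distinguish stopping from passing. Tune thresholds per port against known trips.

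4. Match receipts by vessel, dates and fishing area to identify missing ports. If reaching a port requires an impossible speed, use the one nearest the last position.

5. Extend trips to the dock. For small zones, add distance divided by speed. For large zones, add the mean dock-to-boundary time from gap-free tracks, by port and direction. A 10-mile zone otherwise loses roughly an hour and a half at each end.

6. Drop trips of about four records or fewer, which usually reflect repeated boundary crossings.

Compare durations with observer times, allowing about two reporting intervals, and plot disagreements because observers also make mistakes. Inspect unusually long trips, especially those with gaps over four hours. Half-hourly data cannot reliably time trips under about 200 minutes. The gain over polygons alone is not well measured, so check both against the observers. Finally, sum the sea days and multiply by the bycatch rate.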